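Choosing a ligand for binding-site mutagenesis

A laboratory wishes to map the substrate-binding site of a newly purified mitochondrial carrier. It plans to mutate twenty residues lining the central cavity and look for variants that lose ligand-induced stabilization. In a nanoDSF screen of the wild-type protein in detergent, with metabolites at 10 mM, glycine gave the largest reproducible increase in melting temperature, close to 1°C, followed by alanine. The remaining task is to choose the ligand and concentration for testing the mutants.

Thermal shifts arise when an additive favours the folded protein over its unfolded forms. Binding at a substrate site can do this, but some compounds stabilize carriers regardless of what they transport. Glycine and alanine can contribute roughly 0.5–1°C in this way at only 10 mM.

Simply adopting the top hit therefore puts the whole project at risk. If its effect is nonspecific, differences among mutants cannot be read as a map of substrate contacts. Reproducibility gives no protection, and two similar general stabilizers can lead an otherwise empty screen when the library lacks the substrate. Establish specificity before making any mutants.

1. Calculate ΔTm = Tm(with compound) − Tm(without compound) for each hit, estimating uncertainty from independent preparations.
2. Obtain several family members with unrelated substrates, such as the ADP/ATP, phosphate and oxoglutarate carriers. This is the decisive control.
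3. Measure every hit on the wild type and these proteins at 10 and 50 mM, keeping buffer, detergent and lipid alike where possible. A larger response at 50 mM is insufficient, since nonspecific effects can also increase.
4. Refer each shift to that protein's own baseline and compare proteins at each concentration. Favour compounds that stabilize the target while the others remain within error. Treat shared responses as probably nonspecific.
5. Test surviving candidates for transport in liposomes, because selective stabilization supports only binding. If reconstitution fails, seek genetic or metabolomic support.

Use a surviving compound for the mutants, at a concentration where it clearly separates the target from the controls. If none survives, postpone mutagenesis and widen the screen.

The nonspecific effect is documented for only a few carriers, and its mechanism is unsettled. Its size may vary with detergent or protein family, so measure it locally instead of applying a cutoff. Some carriers do transport glycine or alanine, and a response well above the controls merits investigation.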